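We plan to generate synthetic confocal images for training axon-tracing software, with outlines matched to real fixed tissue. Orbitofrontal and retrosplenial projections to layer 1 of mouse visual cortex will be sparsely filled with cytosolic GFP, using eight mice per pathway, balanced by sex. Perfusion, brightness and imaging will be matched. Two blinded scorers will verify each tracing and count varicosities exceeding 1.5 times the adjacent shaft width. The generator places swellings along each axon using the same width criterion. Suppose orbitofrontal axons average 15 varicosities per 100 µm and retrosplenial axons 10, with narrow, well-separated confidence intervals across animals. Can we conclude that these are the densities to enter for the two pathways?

The number you need is how often a fixed, GFP-filled axon looks swollen in a confocal image, so what matters is whether anything between the mouse and the generator changes the meaning of that count.

Perfusion can shrink axons or make them bead, and the two pathways might differ in susceptibility even with matched handling. Cytosolic GFP also fills swellings that contain mitochondria or transported cargo but no synapse, while some synapses produce little swelling, though results differ between labs on how often either happens. These would be serious problems for estimating connectivity or the shape of living axons. Your software, however, has to trace fixed tissue, and a swelling belongs in its training images whatever caused it.

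At the microscope, blur widens thin shafts proportionally more than large swellings, and brighter structures can look thicker. Some physical enlargements will therefore miss the 1.5-fold threshold. But brightness and imaging are matched, and the outlines you are reproducing are the ones seen in those images. During scoring, crossing axons could be mistaken for swellings or joined into one trace, but sparse labelling and two blinded scorers leave little room for that to produce a 50% difference. Narrow intervals across eight mice per pathway also make it unlikely that one unusual injection or perfusion is driving the means.

Finally, the count could change meaning on entering the generator, if its parameter represented synapses or swellings of any size. It uses the same width criterion as your scorers, so the quantity measured is the quantity requested.

Yes, enter 15 varicosities per 100 µm for orbitofrontal axons and 10 for retrosplenial axons. There is little risk that these densities misrepresent the two pathways in layer 1 under your fixation and imaging conditions.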